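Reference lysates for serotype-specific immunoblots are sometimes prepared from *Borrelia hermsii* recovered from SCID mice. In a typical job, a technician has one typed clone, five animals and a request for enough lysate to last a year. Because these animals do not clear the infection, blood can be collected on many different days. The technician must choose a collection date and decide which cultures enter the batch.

Collect as early as yield allows, and limit subsequent culture. Waiting for more material costs purity, because spontaneous gene conversion generates new serotypes even in antibody-deficient hosts. Assume that most cultures will be detectably mixed by day 10. Timing evidence is limited, and the suggested starting point of day 3 is borrowed from immunocompetent mice, so confirm it with a pilot time course. Before pooling, amplify each culture's vmp expression locus and compare complete digests and sequencing traces with the inoculum. Additional bands or superimposed peaks suggest a mixture, whatever the best database match.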